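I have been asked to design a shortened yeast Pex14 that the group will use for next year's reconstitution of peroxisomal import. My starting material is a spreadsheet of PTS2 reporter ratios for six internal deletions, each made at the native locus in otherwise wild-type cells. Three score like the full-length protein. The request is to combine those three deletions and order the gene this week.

My design depends on those three regions being unnecessary, and the spreadsheet only shows that cells cope without them when Pex7 is plentiful. Spare and freshly made Pex7 could conceal a recycling fault, which I would then build into every reconstitution.

Before ordering, I need to test the three deletions and their combination beside full-length Pex14 at native and reduced Pex7. I will put a tetracycline riboswitch just ahead of the PEX7 start codon, aim for about a tenth of normal protein, and verify comparable amounts by blotting. That target has thin support, from one motif, so I will back off if the full-length strain loses import. A region stays in the design if removing it lowers the PTS2 peroxisome-to-cytosol ratio under these conditions. A PTS1 reporter will tell me whether the damage is general.

I will also compare Pex7 in a 20,000g organelle pellet with total Pex7 at native expression. Accumulation would suggest trapping and argue for keeping the region. Today I can offer only a provisional design.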